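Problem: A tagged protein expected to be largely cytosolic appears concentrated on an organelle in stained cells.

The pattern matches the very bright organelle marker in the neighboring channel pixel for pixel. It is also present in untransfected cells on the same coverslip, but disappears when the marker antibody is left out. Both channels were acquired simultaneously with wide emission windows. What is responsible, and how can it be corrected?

This is almost certainly bleed-through, with emission from the bright organelle marker being collected in your tagged protein's channel. Its presence in untransfected cells shows that it is not the tagged protein, and its loss without the marker antibody ties it to that stain. Simultaneous excitation and wide windows let the tail of one dye's spectrum reach the other detector.

Acquire the channels sequentially, with only one laser on at a time, and narrow the emission windows. For a typical green and red pair, start around 500 to 540 nm with 488 nm excitation and 580 to 630 nm with 561 nm excitation. Dilute the marker antibody too, perhaps fivefold, so that the signals are comparable. If the marker dye is also excited by the protein channel's laser, sequential scanning will not fully help, so move the marker to a far-red dye such as Alexa Fluor 647.

The other possibility is that the secondary antibody used for the tag recognizes the marker's primary, which would give the same control results. You can distinguish them on your existing slide by switching off the marker's laser and imaging the protein channel. If the pattern vanishes, it was bleed-through. If it persists, stain a coverslip with only the marker primary and its own secondary. Signal in the protein channel there is still optical crosstalk, whereas signal that appears only when you add the tag's secondary is cross-reactivity. Fix that with primaries from different species and highly cross-adsorbed secondaries, or with a directly conjugated tag antibody.

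If the dyes cannot be changed, use linear unmixing with single-stained references acquired at identical settings. It will not rescue saturated pixels, so reacquiring is usually better.

Untransfected neighbors make a convenient check on the correction, because their organelles should now be blank in the protein channel. Only enrichment that remains specifically in transfected cells is worth pursuing as real localization.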